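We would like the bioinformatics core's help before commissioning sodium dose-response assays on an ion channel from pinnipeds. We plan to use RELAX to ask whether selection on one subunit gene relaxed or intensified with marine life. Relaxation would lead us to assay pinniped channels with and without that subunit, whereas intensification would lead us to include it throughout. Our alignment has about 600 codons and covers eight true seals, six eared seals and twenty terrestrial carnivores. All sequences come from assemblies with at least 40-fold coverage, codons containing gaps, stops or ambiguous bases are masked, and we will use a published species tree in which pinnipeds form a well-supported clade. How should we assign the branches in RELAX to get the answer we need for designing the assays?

The natural assignment is all pinniped branches as test and terrestrial carnivores as reference. Your coverage makes sequencing error an unlikely driver, the clade is well supported, and 600 codons across these species should give reasonable power for a substantial shift.

The harder issue is that RELAX fits one selection intensity parameter, K, to the whole test set. Common ancestry does not guarantee that true seals and eared seals have treated this subunit alike. If one family lost it while the other conserved or adapted it, a pooled result could show relaxation, intensification or nothing, and prescribe the wrong assay for one family.

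Your masking does not remove this risk and could conceal it. Premature stops and frameshifting gaps are the most direct evidence that a subunit is no longer made, and once they are masked, a pseudogene can pass for an intact gene. Nothing you describe establishes such a loss, but nothing excludes it.

I would therefore run RELAX with each family as its own test set, including its stem and internal branches. Use the same terrestrial reference in both runs, leave the other family and the shared pinniped stem unclassified, and correct for the two tests. Compare the K estimates and their uncertainty, since significance in only one family does not demonstrate a difference. As one precaution, inspect the unmasked pinniped sequences for disabling mutations, especially those shared among relatives.

Then design the assays by family. Relaxation of an intact gene, or an inconclusive result, calls for testing with and without the subunit, while intensification of an intact gene supports including it throughout. A clearly disrupted gene means the native channel should be represented without it, whatever K says.

I am confident that this assignment serves your decision better than pooling, although I cannot predict whether the families will differ.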